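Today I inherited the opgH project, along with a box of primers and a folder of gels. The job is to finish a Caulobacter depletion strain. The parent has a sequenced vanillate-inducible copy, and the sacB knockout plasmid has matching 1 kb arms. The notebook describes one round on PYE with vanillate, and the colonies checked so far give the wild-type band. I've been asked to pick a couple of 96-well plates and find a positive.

Each band comes from a cell that integrated the plasmid, lost it by a second crossover, and survived to form a colony. Matching arms should give about half deletions, provided both outcomes survive equally. With opgH on PYE, the share can be close to zero, so two more plates would probably just give me more wild-type bands.

I should restart in M2G. Finished depletion strains do fine in induced PYE, but that doesn't tell me they can be made there. Its low osmolarity probably strains an envelope with altered glucan synthesis. Support is only qualitative, and M2G changes nutrition too, so I won't count on adding salt to PYE.

First I'll autoclave agar in water (1.5% final), let it cool, and supplement it to 6.1 mM Na2HPO4, 3.9 mM KH2PO4, 9.3 mM NH4Cl, 0.5 mM MgSO4, 10 µM FeSO4-EDTA, 0.5 mM CaCl2 and 0.3% glucose. Both plates and broth get 0.5 mM vanillate.

Next I'll transform the parent afresh. I can't tell where cells get lost, so I'll use that medium for recovery, kanamycin selection, antibiotic-free outgrowth, sucrose counterselection and patching. Everything goes at 30°C, with three to five days per plating, depending on colony size.

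Then I'll run PCR on about 24 colonies that resist sucrose and have lost kanamycin resistance, priming outside the arms. The probability of drawing a blank from n independent colonies at frequency f is (1−f)^n. A blank here would mean less than roughly 12%, and would send me back to the medium and complementation.

Any positive must show vanillate dependence in spot dilutions. Under the microscope I want normal induced cells, and swelling by the stalked pole about five hours after washout in PYE, or later in M2G.

My handover note will say that either medium with vanillate is fine for upkeep, but every new construct means M2G with vanillate again.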